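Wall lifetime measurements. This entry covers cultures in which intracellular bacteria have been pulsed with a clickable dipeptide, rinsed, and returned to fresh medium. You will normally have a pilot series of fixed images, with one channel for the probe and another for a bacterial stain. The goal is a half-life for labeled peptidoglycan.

Wall fluorescence reflects incorporation minus loss: dL/dt = I − kL. Retained probe can sustain incorporation after rinsing, holding the total near I/k despite fast turnover. Growth correction cannot repair this.

1. Confirm that a fast, reversible inhibitor prevents labeling when added with probe, because a leaky block conceals loss. In *Chlamydia*, use 125 µM MP265. Avoid β-lactams and D-cycloserine, which allow incorporation.
2. Chase with inhibitor, vehicle, and excess D-Ala-D-Ala in parallel, since competition alone may barely reduce relabeling.
3. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly, because label may vanish within an hour.
4. Release spare wells into probe-free medium after one hour, and fix 30 and 60 minutes later. Recovery exposes stored or recycled label.
5. Measure background-subtracted integrated fluorescence per infected cell, which bacterial division does not dilute. Fit the blocked series to L(t) = A·exp(−kt) + C. The half-life is ln(2)/k.
6. Check the counterstain, viability, and a second inhibitor to exclude artifacts. Report loss during synthesis arrest, because the drug might alter degradation.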